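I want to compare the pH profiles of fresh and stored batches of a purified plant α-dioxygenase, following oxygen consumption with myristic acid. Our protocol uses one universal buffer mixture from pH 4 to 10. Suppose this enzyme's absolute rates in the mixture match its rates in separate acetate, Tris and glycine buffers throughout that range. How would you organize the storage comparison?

Keep your universal mixture and run every batch in the same recipe. The agreement in absolute rates across the range shows that it gives the same profile as the separate buffers for this enzyme.

A mixture becomes a problem when it suppresses activity. That happens with the purified cyanobacterial α-dioxygenases CalDOX and LepDOX, whose broad pH 6–9 plateau shrinks in Davies universal buffer to weak activity at pH 7 alone. Matching normalized curves could conceal a uniform loss, and a match at one pH could miss a loss elsewhere. Your comparison excludes both possibilities.

At each pH, measure initial oxygen consumption for fresh and stored enzyme, holding protein concentration, temperature, myristic acid and detergent constant. Confirm the pH of the complete reactions, and include replicates and enzyme-free blanks as usual. Plot rates per milligram of protein so that an overall decline during storage remains visible alongside any change in shape. You can start the storage comparison with the protocol you already have.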